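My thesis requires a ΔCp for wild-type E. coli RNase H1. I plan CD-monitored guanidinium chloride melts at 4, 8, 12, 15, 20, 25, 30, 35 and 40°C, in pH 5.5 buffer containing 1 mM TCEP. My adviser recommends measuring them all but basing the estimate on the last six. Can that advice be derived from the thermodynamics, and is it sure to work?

Start with dΔG/dT = −ΔS and dΔS/dT = ΔCp/T. Together they give

ΔCp = −T(d²ΔG/dT²).

A positive, constant ΔCp therefore makes ΔG fall ever more steeply as you cool past maximum stability.

Your melts supply apparent two-state free energies, and in this protein those stop declining below 15°C. That behavior depends on C63 and persists in TCEP. Without your adviser's restriction, three elevated points would weaken the fitted second derivative and lower ΔCp.

So yes, using the last six removes the plateau points' downward pull, and this cutoff is already in use. Whether the answer lands closer to the true ΔCp than a full-range answer has not been tested, and six temperatures constrain curvature less tightly than nine.

Integrating twice gives the function to fit, in kelvin:

ΔG = ΔHm(1 − T/Tm) + ΔCp[T − Tm − T ln(T/Tm)].

Adjust ΔCp, the melting temperature Tm and its enthalpy ΔHm using 15°C to 40°C. Put that estimate in your thesis with its error, the three cold values, and the nine-temperature estimate alongside.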